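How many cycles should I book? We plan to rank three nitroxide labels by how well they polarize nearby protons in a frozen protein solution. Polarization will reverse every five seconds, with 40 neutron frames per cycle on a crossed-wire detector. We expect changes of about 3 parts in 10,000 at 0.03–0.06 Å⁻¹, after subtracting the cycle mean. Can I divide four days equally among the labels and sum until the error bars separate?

Best answer: Before dividing the time, notice that you are extracting a tiny effect by repetition, with the instrument repeating its own routine in step. Summing beats down only what differs from cycle to cycle. Anything the instrument does at the same point every time accumulates just as faithfully as the signal.

Here that routine is the detector's framing. All three labels could acquire the same false oscillation, with beautifully small error bars. If it opposes the real one, your best label could show the smallest amplitude. Its sign on your detector has to be measured.

Multiwire detectors can have a frame-locked modulation, probably from the readout. On one, it is about 7 × 10⁻⁴ per pixel, with a phase that shifts between rows. It makes leaked beam look like changing transmission and spreads along the wires into low Q. Removing the cycle mean leaves it intact.

So book four runs, the fourth being matched solvent with the same microwave cycle, trigger, frames, geometry and beamstop, counted to comparable statistics. Minimize leakage, and don't normalize frames by a beam spot. On a common scale, remove each run's own cycle mean, then subtract the solvent's remainder from each label's. Choose the number of cycles from the error on that difference.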